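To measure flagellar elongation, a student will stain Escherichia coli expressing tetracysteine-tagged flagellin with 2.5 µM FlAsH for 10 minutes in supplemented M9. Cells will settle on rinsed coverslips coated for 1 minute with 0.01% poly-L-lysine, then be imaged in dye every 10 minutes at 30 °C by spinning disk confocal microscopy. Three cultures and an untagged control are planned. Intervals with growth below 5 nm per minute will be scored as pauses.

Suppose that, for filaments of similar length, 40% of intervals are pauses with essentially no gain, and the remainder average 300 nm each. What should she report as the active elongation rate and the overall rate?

She should report an active elongation rate of about 30 nm per minute and an overall rate of about 18 nm per minute, together with the finding that 40% of intervals were pauses.

The active rate uses only the intervals in which filaments grew. These average 300 nm in 10 minutes, giving 30 nm per minute. The overall rate includes all the observation time. Since 60% of intervals add 300 nm and 40% add essentially nothing, the mean gain is 180 nm per interval, or 18 nm per minute. The pause threshold corresponds to 50 nm per interval, well below the typical active gain, so the two classes are well separated. Comparing filaments of similar length also keeps any length dependence from being mixed into the calculation.

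One might wonder whether the poly-L-lysine is causing the pauses. Flagellin export depends on the proton motive force, and heavy coatings or free polymer can disturb bacterial membranes and reduce it. That would require substantial exposure, however. A one-minute coating with a 0.01% solution, followed by rinsing, leaves a thin adsorbed layer and very little free polymer, and it contacts only the underside of each cell. The cells also remain in supplemented medium at 30 °C, and adding 300 nm in an interval requires vigorous export. This mild attachment method is unlikely to halt growth for 40% of the time, and it gives her no reason to adjust either figure.

She should calculate the rates for each of the three cultures and report their spread, stating the filament length range and the 10-minute sampling interval, since briefer stops are averaged into the active rate. Her summary would be that filaments extend at about 30 nm per minute during active intervals and average about 18 nm per minute with pauses included.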